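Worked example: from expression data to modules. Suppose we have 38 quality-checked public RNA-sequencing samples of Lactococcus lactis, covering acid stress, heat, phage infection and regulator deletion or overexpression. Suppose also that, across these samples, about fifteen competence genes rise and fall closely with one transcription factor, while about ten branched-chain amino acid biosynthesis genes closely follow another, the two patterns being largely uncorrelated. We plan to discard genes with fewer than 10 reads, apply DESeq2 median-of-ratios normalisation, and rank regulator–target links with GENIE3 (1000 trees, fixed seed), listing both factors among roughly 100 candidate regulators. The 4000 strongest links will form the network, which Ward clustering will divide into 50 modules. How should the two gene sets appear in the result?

Let's follow one competence gene through the pipeline. It should pass the read filter, and median-of-ratios normalisation should preserve its pattern, since these 25 genes are a tiny share of the genome. GENIE3 then asks which candidate regulators best predict its expression. The factor it closely follows should take a large share of the importance, while the uncorrelated factor takes very little. Repeating this for both sets, we get two stars of strong links with different hubs.

We might worry that the stars depend on keeping exactly 4000 links. With roughly 2000 genes and 100 regulators, we have about 200,000 possible links, so we are keeping the top 2%, or about two per gene. To lose a star, we would need thousands of links to outrank some of the tightest relationships in the data. To merge the stars, we would need substantial shared links, which uncorrelated patterns are unlikely to supply. Moving to 3000 or 5000 links should mostly change weak, peripheral connections.

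We should also ask whether other regulators could share the credit, since 38 samples cover only a limited range of conditions. A regulator that closely tracks one of our factors could become a second hub. However, it would connect to much the same targets, so those genes would still resemble one another and cluster together. That affects which regulator we credit far more than it affects the grouping.

So we should expect two distinct modules, one containing most or all of the fifteen competence genes and the other most or all of the ten branched-chain amino acid genes, each linked to its own factor at or near the top of the regulator ranking. With 50 modules averaging a few dozen genes, either may include extra members. The links would indicate predictive association, with direct regulation still to be established.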